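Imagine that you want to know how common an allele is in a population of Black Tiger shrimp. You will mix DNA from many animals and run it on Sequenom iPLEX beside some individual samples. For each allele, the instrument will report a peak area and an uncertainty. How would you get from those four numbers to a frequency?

Most of you would take a ratio of the areas, and that can leave scatter you could have avoided. Start by subtracting each peak's own uncertainty. The homozygote clusters can shrink markedly, while the heterozygotes scarcely move. We may be removing baseline noise where the absent allele would appear.

Call the adjusted A signal x and the adjusted B signal y, for individuals and pools alike. You can discard weak readings whose sum is under 3. Then turn remaining negatives into zeros and compute p = atan2(y, x)/(π/2), in radians.

Now find the mean and standard deviation for each genotype among your individuals. Are the homozygotes at zero and one? In these shrimp, some are still about a quarter of the scale away. No correction based solely on heterozygotes will bring them home.

So give every SNP three anchors. The AA mean stands for zero, the AB mean for one half, and the BB mean for one. Favour SNPs with well-separated clusters, interpolate your pool between the neighbouring anchors, clamp anything beyond the ends, and report that frequency.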